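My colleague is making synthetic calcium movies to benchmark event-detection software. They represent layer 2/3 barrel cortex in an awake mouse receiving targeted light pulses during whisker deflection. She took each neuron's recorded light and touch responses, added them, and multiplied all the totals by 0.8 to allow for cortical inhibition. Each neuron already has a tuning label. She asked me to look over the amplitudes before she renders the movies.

The shared multiplier should go, because it dims cells that ought to keep their whole response. Neurons well driven by contralateral touch reach approximately light plus touch, so inputs of 0.50 and 0.25 ΔF/F should give 0.75, where her rule gives 0.60. She should subtract about 0.1 from the sum only for untuned and ipsilateral-preferring neurons, which bear the net suppression. That amount is provisional, so she should compare each class with real simultaneous trials before treating the movies as realistic.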